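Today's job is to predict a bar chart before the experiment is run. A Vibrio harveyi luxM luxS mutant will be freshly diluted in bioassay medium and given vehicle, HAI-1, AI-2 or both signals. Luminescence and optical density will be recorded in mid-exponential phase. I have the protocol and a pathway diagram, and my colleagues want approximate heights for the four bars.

First I need to know what the cells will be sensing when we read them. CqsA is intact, but its product, CAI-1, builds up mainly around stationary phase. My HAI-1 wells should therefore resemble a luxS cqsA mutant, which makes only HAI-1 and is dark.

Giving each signal a half-height bar would be badly wrong. Empty receptors keep phosphorylating the common relay, and even occupied ones are only partly inhibited, so LuxR stays low. On a log axis, I will put AI-2 at 100, HAI-1 near 0.1, and vehicle at or below that. With AI-2 at 0.1–0.25 µM, adding 0.1 µM D-HAI-1 should bring the mixture to about 200.

Each bar will be R, the blank-corrected light divided by optical density. I will call the mixture more than additive if R(both) exceeds R(HAI-1) + R(AI-2) − R(vehicle).

Labs disagree on these magnitudes, so I want a pilot read both early and at 14–16 hours. Bright HAI-1 wells at the later time could include help from endogenous CAI-1.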